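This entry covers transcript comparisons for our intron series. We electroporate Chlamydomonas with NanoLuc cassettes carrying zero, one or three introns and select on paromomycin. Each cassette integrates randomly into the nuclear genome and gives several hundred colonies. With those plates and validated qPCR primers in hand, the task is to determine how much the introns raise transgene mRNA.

1. Grow about 160 randomly picked colonies per cassette in 200 µL TAP each for three days. Keep numbers equal, because larger screens find better clones.
2. Measure luminescence, subtract the parent's signal and divide by chlorophyll fluorescence. Record the fraction above background, which can run from under 5% to about 80%.
3. If few express, expand and retest each cassette's five brightest clones, then pool equal cell numbers for DNase-treated RNA. This step matters most, because silent clones can dilute unscreened pools until RT-qPCR misses differences that luciferase still detects. If most clones of every cassette express, enrichment may be unnecessary.
4. Calculate ΔCq as transgene Cq minus reference Cq, subtract the intronless ΔCq, and report 2^(−ΔΔCq). Replicate with independent transformations, since each pool is one sample.
5. Label the result as a comparison of top expressers, since it is no longer a population average. List the fraction expressing and unselected pool activity separately.
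6. Confirm that amplification clears parental and no-reverse-transcriptase controls and that mRNA follows luminescence. Evidence for the pooling problem is thin, and laboratories' results are mixed.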